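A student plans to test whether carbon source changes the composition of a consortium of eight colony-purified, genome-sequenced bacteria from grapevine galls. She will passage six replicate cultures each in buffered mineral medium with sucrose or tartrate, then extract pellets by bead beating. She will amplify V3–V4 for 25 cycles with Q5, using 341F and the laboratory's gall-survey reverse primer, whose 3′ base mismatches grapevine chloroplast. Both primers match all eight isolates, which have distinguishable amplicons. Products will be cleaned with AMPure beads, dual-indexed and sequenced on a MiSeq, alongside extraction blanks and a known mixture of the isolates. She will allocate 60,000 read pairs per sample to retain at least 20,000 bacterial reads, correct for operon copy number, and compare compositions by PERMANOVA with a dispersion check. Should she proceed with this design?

The pairing of Q5 with the gall-survey primer deserves the closest look. A proofreading polymerase can remove a mismatched 3′ base and then extend the shortened primer, undoing the discrimination against chloroplast unless that end is chemically protected, although results on this differ between laboratories. In gall tissue, this could flood a library with plant sequences. These cultures, however, contain colony-purified bacteria in mineral medium, so there is no chloroplast template to amplify. Both primers match all eight isolates, which leaves proofreading with no mismatch through which to favour one member.

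The carbon sources could also affect the measurement. Tartrate binds magnesium and might inhibit PCR, but most leaves with the supernatant, and extraction should remove the remainder. Sucrose can promote extracellular polysaccharide, making some cells harder to pellet or extract. Nothing stated suggests strongly mucoid cultures, though, and bead beating is fairly insensitive to capsules. Tartrate consumption tends to raise pH while sugar metabolism can lower it, but the medium is buffered, and any residual drift is part of the effect of supplying that substrate.

Bead beating may lyse species unequally, yet the known mixture provides a check on recovery bias, and a bias shared by both treatments is unlikely to create a difference between them. AMPure beads select by size, but V3–V4 products differ by only a few tens of bases and lie well above the usual cutoff. Dead cells can contribute DNA, although passaging dilutes material from the inoculum. Chimeras and reagent contaminants should be conspicuous against eight known sequences, and the genomes support copy number correction. At 20,000 reads, a member making up one percent of amplicons yields roughly 200, which is ample for detecting substantial changes.

She should proceed as planned. The most plausible failure requires plant DNA that these samples lack, and the remaining risks are small or already monitored. Confidence is high that the design can show whether the consortium's relative composition differs between sucrose and tartrate under this passaging regime.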